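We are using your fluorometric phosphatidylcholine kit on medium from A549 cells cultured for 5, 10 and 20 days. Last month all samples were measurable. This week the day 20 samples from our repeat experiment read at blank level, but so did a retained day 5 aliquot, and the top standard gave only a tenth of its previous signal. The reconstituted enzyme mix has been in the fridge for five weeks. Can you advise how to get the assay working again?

The reconstituted enzyme mix has most likely lost activity during five weeks in the fridge, so please replace it with a fresh vial. Because the standard and your retained day 5 aliquot both fell, this run doesn't show that your day 20 cultures lack phosphatidylcholine.

Before using more sample, test a blank and freshly prepared top standard with the old and new enzyme mixes side by side. Bring the buffer to room temperature and follow the protocol's incubation, protected from light. If only the new mix restores the signal, discard the old one.

If both read low, try fresh probe, which deteriorates with light and repeated thawing, and check that the wavelengths, gain and black plate type match last month's. For a peroxide-based readout, adding about 10 µM hydrogen peroxide to a complete reaction is a useful check: strong fluorescence shows that the probe, peroxidase and reader work, leaving the upstream enzymes as the suspects. Replace any separately supplied hydrolysis enzyme too. If fresh reagents still fail, send us the lot number, raw readings from both runs and reader settings so that we can investigate.

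Once the standard curve is back, rerun the day 20 samples in duplicate with the retained day 5 aliquot. Include unused complete medium, since serum contains phosphatidylcholine, and, if the kit format allows, wells without the hydrolysis enzyme to subtract free choline. Should day 20 alone remain low, spike it with standard. Poor recovery indicates interference, which dilution or lipid extraction should reduce, while good recovery means the level really is low and you will need to extract and concentrate a larger volume.

Keep your samples at −80 °C in the meantime. Unless your kit insert specifies otherwise, freeze the new enzyme mix at −20 °C in dated, single-use aliquots on the day you reconstitute it.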